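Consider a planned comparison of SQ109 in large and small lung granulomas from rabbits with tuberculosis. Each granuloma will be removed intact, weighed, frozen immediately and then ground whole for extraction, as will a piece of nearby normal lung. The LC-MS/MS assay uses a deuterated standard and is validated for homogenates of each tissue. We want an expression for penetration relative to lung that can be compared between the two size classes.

Write the reported concentration in tissue t as M(t) = k(t) × H(t), where H is the concentration obtained from a promptly frozen, unirradiated homogenate and k is the fraction of that value returned by the chosen preparation. For granuloma g and lung l, it follows that

M(g)/M(l) = [k(g)/k(l)] × [H(g)/H(l)].

The simple quotient matches the homogenate ratio whenever the two fractions are equal.

They are unequal when SQ109 is laser-captured from γ-irradiated frozen sections of such lungs. There k is near 0.1 for cellular lesions and 0.4 for uninvolved lung, so the first bracket is about one quarter, and each reading must be divided by its own k.

In this design, however, the frozen specimens are ground whole. The measurement is H itself, so k equals one by definition for both tissues and both granuloma sizes. The first bracket disappears, leaving no factor to estimate.

Use P = M(g)/M(l) directly, and compare log P between large and small granulomas within each rabbit.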